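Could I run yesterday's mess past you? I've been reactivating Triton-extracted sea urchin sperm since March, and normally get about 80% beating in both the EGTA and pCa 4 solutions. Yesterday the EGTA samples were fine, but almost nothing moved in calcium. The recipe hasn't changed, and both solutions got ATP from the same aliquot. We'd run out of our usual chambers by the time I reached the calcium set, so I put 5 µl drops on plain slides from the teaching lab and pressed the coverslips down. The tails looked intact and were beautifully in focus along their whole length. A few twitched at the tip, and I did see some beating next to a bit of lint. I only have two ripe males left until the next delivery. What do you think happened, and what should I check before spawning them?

Most likely you pinned the sperm between slide and coverslip. Five microlitres under a 22 mm coverslip is only about 10 µm deep before pressing, and demembranated tails stick readily to bare glass. That would explain the perfect focus, the twitching tips and the beating beside the lint, which propped the coverslip up.

Next I'd suspect ageing of the extracted sperm or residue on the teaching slides, since the calcium set came last. Fresh extractions and clean glass fix those. Less likely is a bad batch of calcium solution. Excess calcium can arrest tails in a cane shape, and adding calcium to EGTA lowers the pH, so look for hooks in any movies you saved and check the pH.

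Before spawning, make chambers with two strips of double-sided tape, giving roughly 100 µm depth. Coat them with 1 mg/ml BSA for five minutes and rinse with reactivation solution. If you have undiluted sperm in the fridge, check that it swims in seawater, then extract some and try both solutions in both chambers and pressed slides, starting with calcium. Tails that stay fixed as liquid flows past are stuck.

If both solutions work in chambers and fail on pressed slides, you have your answer. If calcium alone fails in a chamber, remake that solution, adjusting the pH last, and try pCa 6, 5 and 4. If everything fails, try fresh ATP and DTT, then fresh sperm.

If you do need to spawn, use one male and a small injection of 0.5 M KCl, around 0.1 to 0.2 ml, which often gives a partial shed. Collected dry and kept at 4 °C, that should cover a few days of experiments.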